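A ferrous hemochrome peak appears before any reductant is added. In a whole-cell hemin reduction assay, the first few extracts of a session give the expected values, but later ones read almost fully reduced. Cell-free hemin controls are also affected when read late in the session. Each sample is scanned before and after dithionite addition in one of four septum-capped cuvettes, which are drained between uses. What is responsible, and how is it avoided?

Dithionite carryover is almost certainly responsible. Draining leaves enough on the cuvette walls and septum to reduce the next extract before its first scan. That explains why the first few samples are fine and why cell-free controls are also affected.

To confirm it, read the same hemin control in a clean cuvette and a used, drained one. Only the used one should show the sharp 557 nm peak.

Between samples, rinse cuvettes and caps several times with water, then dry and deoxygenate them. Replace pierced septa and keep a separate syringe for dithionite. Better still, reserve three cuvettes for first scans and transfer each extract to the fourth for reduction.

Repeat any measurements made in reused cuvettes, and finish future sessions with a cell-free control.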